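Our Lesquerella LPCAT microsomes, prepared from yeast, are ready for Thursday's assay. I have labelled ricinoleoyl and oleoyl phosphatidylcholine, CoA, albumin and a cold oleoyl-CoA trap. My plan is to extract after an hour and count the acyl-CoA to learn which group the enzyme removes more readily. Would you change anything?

Yes, keep the chloroform phase too. Yeast microsomes hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA, and albumin protects only the latter. Despite your trap, almost all transferred ricinoleate will become free acid, inverting the apparent preference.

For each acyl group, add the chromatographically separated free acid counts to the acyl-CoA counts from the aqueous phase and protein. Subtract empty-vector background and divide by specific radioactivity. Also run a tube with the CoA scavenger dithionitrobenzoic acid in excess over thiols. Transfer should nearly stop, whereas phospholipase release should persist.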